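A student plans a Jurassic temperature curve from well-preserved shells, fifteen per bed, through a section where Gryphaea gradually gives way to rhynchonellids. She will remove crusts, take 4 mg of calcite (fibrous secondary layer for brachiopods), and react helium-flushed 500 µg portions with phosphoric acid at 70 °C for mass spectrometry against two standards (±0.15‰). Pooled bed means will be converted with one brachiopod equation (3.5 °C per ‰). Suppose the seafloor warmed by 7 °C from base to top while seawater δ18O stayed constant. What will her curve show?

Let's start with the size of the signal. At 3.5 °C per ‰, a warming of 7 °C makes the calcite about 2‰ lighter. Against that we have an analytical error of 0.15‰, or about half a degree per measurement, which shrinks further in a mean of fifteen shells.

Now, we change animals as we climb the section, so could a difference in how they fractionate oxygen masquerade as temperature? Any offset would enter the pooled mean gradually, just as the warming does. To erase the trend we would need about 2‰ between the groups, and to halve it about 1‰. But both build low-magnesium calcite, and both oyster calcite and the fibrous secondary layer of rhynchonellids form close to equilibrium with seawater. The large brachiopod departures lie mainly in the primary layer, which she avoids. We might roughly expect a few tenths of a per mil between them, worth about a degree. Since both are calcite, the acid fractionation at 70 °C is also the same.

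We should also ask whether one equation gives the right scale. Other common calcite calibrations run nearer 4 to 4.5 °C per ‰. If her shells followed those, the true warming would produce about 1.6 to 1.75‰, which she would read as roughly 5.5 to 6 °C. That would trim the amplitude modestly while leaving the trend clear.

So we expect bed means to fall by nearly 2‰ and her curve to show warming of about 7 °C from base to top, with a degree or so of systematic uncertainty. The turnover should neither create nor hide it. She can put a number on the small remaining offset by comparing the two groups in the beds where they occur together.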